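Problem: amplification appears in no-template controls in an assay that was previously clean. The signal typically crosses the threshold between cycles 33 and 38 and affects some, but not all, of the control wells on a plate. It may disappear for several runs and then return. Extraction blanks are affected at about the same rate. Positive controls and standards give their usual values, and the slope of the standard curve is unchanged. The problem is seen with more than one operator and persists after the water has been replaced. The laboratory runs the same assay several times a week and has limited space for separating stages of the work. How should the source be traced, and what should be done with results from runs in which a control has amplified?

The likeliest cause is low-level carryover of amplicon or concentrated standard. At a few copies per plate, only some wells amplify. Similar rates in blanks and no-template controls implicate PCR setup rather than extraction.

1. Check the product by melt curve or gel, away from the setup area. Primer dimer is an alternative with SYBR assays and calls for less primer or warmer annealing.
2. Run at least 24 controls each with current and entirely fresh reagents, without standards. If only the current set amplifies, discard those aliquots.
3. If both amplify, repeat in another room with borrowed pipettes, and test swabs of your pipettes, racks and bench.
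4. If both are clean, run controls beside standards. Positives there suggest loading transfer, so close control and sample wells before adding standards.

Clean with fresh 10% bleach followed by water, dedicate a cabinet and pipettes to master mix, use filter tips and discard plates unopened. A dUTP/UNG mix prevents future carryover but won't destroy existing ordinary amplicon.

In affected runs, negatives stand if their internal controls pass. Positives at least five cycles earlier than the earliest contaminated control can generally be reported, with the deviation recorded, if your procedures allow. Repeat anything later from fresh extract, and never subtract the background. Review weak positives from apparently clean runs too, since a few controls can miss sporadic contamination.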